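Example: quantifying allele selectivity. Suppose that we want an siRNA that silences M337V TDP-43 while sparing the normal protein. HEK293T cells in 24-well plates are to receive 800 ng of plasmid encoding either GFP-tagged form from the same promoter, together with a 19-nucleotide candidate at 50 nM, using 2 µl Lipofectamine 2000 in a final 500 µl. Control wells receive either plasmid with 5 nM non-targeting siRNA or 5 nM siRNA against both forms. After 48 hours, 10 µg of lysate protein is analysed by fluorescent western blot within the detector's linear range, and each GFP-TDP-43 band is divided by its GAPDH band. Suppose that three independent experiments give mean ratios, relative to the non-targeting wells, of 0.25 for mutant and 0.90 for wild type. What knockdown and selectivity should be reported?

I start with delivery, because the candidate and control wells receive different amounts of siRNA. At 50 nM I have 25 pmol, roughly 330 ng, against 33 ng in the controls. With 800 ng of plasmid, that is about a third more nucleic acid sharing the same lipid, so less plasmid might enter the cells. The higher dose could also depress expression nonspecifically.

To explain the mutant result, those effects would have to remove most of the signal. Yet the wild-type plasmid meets the same load and retains 90%. Even if I assign that entire loss to the mismatch, mutant knockdown only moves from 75% to 72%, and a shared effect cancels between alleles.

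Next the message becomes protein, and I wonder whether mutant TDP-43 turns over faster or stays behind in an insoluble pellet. Each form is compared with its own control, so baseline differences largely cancel. The tag separates it from endogenous TDP-43, and detection is linear.

I would report 75% mutant knockdown and 10% wild-type knockdown at 50 nM after 48 hours, with 3.6-fold selectivity defined as the ratio of remaining protein (0.90/0.25). I would specify that this concerns the tagged constructs and that the control siRNA was at 5 nM.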